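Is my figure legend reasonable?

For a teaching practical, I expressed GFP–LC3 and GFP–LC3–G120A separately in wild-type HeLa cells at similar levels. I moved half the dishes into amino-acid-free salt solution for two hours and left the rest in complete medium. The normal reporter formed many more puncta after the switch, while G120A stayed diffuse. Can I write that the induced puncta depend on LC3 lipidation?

Best answer: Yes. A diffuse G120A signal can mislead when an unfamiliar stimulus recruits LC3, because the cell's own lipidated LC3 may take places the mutant could otherwise occupy. That situation calls for testing both reporters in ATG5 knockouts. Your treatment, though, is ordinary amino acid starvation, for which the lipidation requirement is well established, so you need no extra cell line. Subtract the fed count from the starved count for each reporter, plot the change in puncta per cell, and keep your legend, with G120A as the negative control.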